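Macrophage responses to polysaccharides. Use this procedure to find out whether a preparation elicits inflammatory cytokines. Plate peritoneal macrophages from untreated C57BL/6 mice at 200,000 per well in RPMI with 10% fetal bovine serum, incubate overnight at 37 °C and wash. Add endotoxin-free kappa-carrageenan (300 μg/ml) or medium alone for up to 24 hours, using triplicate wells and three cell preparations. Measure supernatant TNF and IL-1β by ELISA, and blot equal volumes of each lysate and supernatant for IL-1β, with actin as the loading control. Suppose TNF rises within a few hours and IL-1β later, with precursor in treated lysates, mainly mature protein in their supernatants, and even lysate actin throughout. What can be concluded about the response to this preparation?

The preparation elicits an inflammatory cytokine response in these macrophages, with early TNF secretion followed by release of processed IL-1β.

Resting macrophages contain little TNF or IL-1β precursor, so the rise in TNF and the appearance of precursor in treated lysates indicate new synthesis. Carrageenan can be toxic to macrophages, which raises the question of whether the supernatant simply contains leaked cell contents. The results do not fit that explanation. Passive rupture would release mainly the roughly 31 kDa precursor, whereas the supernatant contains mainly the mature 17 kDa form. Even actin in equal volumes of lysate also argues against substantial cell loss, and losing cells would not create cytokines that were not already there. Some cells may die as they release IL-1β, as often happens with inflammasome activation, but that leaves the conclusion intact.

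Because the material is endotoxin-free, the response can be attributed to the carrageenan preparation. At 300 μg/ml it both induces the IL-1β precursor and triggers its maturation, with the delay in release consistent with those two steps.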